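A yeast geneticist would naturally assume that a mutation which wrecks binding in a tube also prevents it in cells. But I read that the kinase Cdc5, stripped of two residues that grip its partner's phosphate, still reaches chromosomes in substantial amounts, possibly through its remaining binding cleft. Docking then looks partly unnecessary. The general point I take is that a weakened activity, treated as an absent one, gets its effects attributed to something else.

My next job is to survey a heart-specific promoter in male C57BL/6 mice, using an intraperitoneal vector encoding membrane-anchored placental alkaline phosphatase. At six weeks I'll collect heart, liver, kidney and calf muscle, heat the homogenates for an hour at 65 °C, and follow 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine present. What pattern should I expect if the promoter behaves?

To answer "heart only", I'd have to trust heat and homoarginine as that geneticist trusts the mutation. Surviving mouse phosphatase corresponds to the residual docking, and the something else I'd blame is my promoter. Yeast can't tell me where this will happen, but kidney is known to retain high endogenous activity in this assay. So I should expect signal in heart and quite probably in kidney, even with perfect specificity.

The remedies differ. The geneticist can make a stronger mutant, whereas I don't know which enzyme survives, so I'll measure its contribution by leaving out the vector. Several vehicle mice will go through the same run, and I'll subtract their protein-normalized mean organ by organ. I'll also fix part of each organ for staining, with a known positive. High kidney activity goes into my records as probable background unless it exceeds vehicle and staining or reporter mRNA bears it out.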